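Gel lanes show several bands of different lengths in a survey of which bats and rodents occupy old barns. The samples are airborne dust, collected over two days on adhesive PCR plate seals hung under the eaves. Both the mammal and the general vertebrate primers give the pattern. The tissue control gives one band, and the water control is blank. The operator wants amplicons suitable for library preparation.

The likely cause is the collector. Plate seals hold dust well, but their extracts tend to amplify non-specifically, for reasons that remain unknown. Trying another kit, altering lysis time, skipping swabbing or removing inhibitors is unlikely to clear the pattern.

To correct it, collect again on dry sterile cotton gauze and extract with DNeasy Blood & Tissue. Suspend more than twelve 7.5 cm pieces per barn on decontaminated steel rings for two days, then store them at −20°C. Lyse entire pieces for an hour with no bead beating. Elute in two 50 µL portions, waiting five minutes before the first spin. Substituting paraffin gauze or another kit may leave you with only about half the taxa.

To confirm the fix, amplify a few old and new extracts together and look for a clean product of the expected length from the cotton. This check matters because the advice rests on little field experience. If the seal samples are irreplaceable, keep them frozen, but regard paying for libraries as a gamble, since their species yield is unknown.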